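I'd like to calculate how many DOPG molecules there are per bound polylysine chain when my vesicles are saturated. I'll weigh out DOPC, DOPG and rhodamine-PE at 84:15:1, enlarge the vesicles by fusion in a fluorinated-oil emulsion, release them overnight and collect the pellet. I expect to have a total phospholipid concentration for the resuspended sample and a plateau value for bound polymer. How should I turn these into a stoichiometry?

Establish the pellet's DOPG fraction first. Multiplying total lipid by 0.15 would make your answer more than twofold too low, because this preparation keeps DOPC and the dye only about a third as well as it keeps DOPG.

1. Reserve some starting mix, and run it beside the finished vesicles by LC-MS/MS. Include EquiSPLASH at 0.05 μg/mL per lipid in both.

2. Take the final-to-initial ratio of each lipid's standardized signal, and normalize it to DOPG's ratio. Call this r.

3. Calculate the finished DOPG fraction as 15/(84 × r for DOPC + 15 + r for the dye). Retentions of one third give about 0.35. The dye lacks a matched standard, but its rougher value barely affects this sum.

4. Multiply your measured fraction by total phospholipid, then divide by the molar concentration of bound chains at the plateau. This counts DOPG throughout the vesicles, including any that the polymer cannot reach.

If you specifically need a 15% membrane, try a pilot starting near 5.5% DOPG and recheck its composition, size and yield. Otherwise, keep your recipe and report the stoichiometry with the measured composition.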